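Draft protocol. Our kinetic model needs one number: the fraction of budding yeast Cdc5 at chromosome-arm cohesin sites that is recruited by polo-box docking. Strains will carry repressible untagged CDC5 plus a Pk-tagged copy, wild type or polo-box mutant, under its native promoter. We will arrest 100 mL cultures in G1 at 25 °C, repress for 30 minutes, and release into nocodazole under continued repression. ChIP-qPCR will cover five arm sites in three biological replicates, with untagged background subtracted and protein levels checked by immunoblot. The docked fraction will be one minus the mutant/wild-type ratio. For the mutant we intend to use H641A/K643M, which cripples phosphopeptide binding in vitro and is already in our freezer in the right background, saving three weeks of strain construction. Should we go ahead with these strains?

We need the mutant to differ from wild type by losing all docking and little else. Could leftover untagged Cdc5 compete for sites? Thirty minutes of repression sounds short, but Cdc5 is degraded in G1 and repression continues, so little should remain. Could the strains reach different stages? Cdc5's essential functions come after the nocodazole block, so both should arrest comparably. Our immunoblot and untagged control cover abundance and background.

That leaves the formula, which counts every bit of mutant signal as recruitment without docking. We know only that these substitutions cripple binding to a phosphopeptide in vitro. On chromatin, clustered sites and additional protein contacts could sustain a weakened interaction, and the polo-box domain can also bind partners such as Dbf4 through a separate surface. Suppose we measured a reproducible ratio of 0.6. We would report 40% docking, yet we would get the same result if all recruitment were docking and the mutant retained 60% occupancy. Neither more sites nor more replicates would distinguish those cases.

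Testing growth on repressing medium would be quick, but failure to grow would not prove that docking at cohesin was gone. The informative comparison is ChIP against a protein with no polo-box domain. If the two mutants agree, the freezer allele is supported as a docking null. If the deletion gives less signal, the point mutant may be underestimating docking, and we should give the model a range.

So we should not go ahead with these strains alone. I am confident that they cannot establish the fraction, although residual docking remains only a risk. We will spend the three weeks building a tagged polo-box deletion and run it alongside them, confirming that it reaches the nucleus at comparable levels before interpreting any lost signal.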